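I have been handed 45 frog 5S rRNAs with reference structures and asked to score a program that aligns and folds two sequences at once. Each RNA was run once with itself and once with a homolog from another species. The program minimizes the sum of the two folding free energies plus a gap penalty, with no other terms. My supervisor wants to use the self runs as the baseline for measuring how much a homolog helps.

Is a self run a fair baseline? It can fail with a pairwise grammar trained on diverged homologs, which may have learned that conserved positions tend to pair. Duplicating a sequence then makes loops look like stems, and positive predictive value falls while sensitivity holds.

This program, though, scores only free energies and gaps. Nothing rewards a pair for having unchanged bases. With two identical inputs, the best it can do is align them without gaps and give each its lowest-energy structure. The total is twice the single-sequence energy, and doubling does not change which structure wins. So the self run is an ordinary single-sequence fold under the same energy rules, apart from ties.

I will use the baseline as proposed. For each run I will score only the frog target, calculating sensitivity as correct over reference pairs and positive predictive value as correct over predicted pairs. Then I will subtract each RNA's self score from its homolog score and report the average change in both metrics.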